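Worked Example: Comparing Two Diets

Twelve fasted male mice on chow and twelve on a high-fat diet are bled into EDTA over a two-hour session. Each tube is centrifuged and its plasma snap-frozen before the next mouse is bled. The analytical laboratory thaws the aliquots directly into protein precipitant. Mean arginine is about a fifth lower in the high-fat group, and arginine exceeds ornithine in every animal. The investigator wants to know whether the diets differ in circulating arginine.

Arginine readings become suspect when mouse whole blood waits before separation. Preliminary evidence indicates that two hours, even on ice, can leave arginine below 20 µM and ornithine above 150 µM. Here, although the session lasted two hours, each sample was spun and frozen straight away, so that wait never occurred.

Analyze the concentrations as measured. Plot the individual values, compare the groups with Welch's t-test if the distributions are reasonable, and report the difference in means with its 95% confidence interval. No correction or repeat collection is needed.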